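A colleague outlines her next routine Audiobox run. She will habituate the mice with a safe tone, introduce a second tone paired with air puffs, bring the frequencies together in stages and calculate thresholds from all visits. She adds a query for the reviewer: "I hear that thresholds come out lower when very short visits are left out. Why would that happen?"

Score the run both ways if durations show a distinct short peak, cutting at that peak for both tones regardless of response. Any visit that would be pokeless with either tone pushes hit and false-alarm rates toward one, compressing d′. Many short visits are probably of this kind, made with no attempt to drink. Removing them mainly reduces false alarms, so thresholds fall. Others are probably real avoidance, so lower need not mean truer. Check each tone's short-visit share against habituation, and publish both thresholds with the shares removed.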